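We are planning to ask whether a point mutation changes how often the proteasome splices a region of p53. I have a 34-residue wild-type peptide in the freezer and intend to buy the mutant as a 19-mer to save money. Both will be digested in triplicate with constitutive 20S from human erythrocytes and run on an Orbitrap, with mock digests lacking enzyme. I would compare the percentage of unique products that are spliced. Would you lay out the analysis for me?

As designed, the mutant is likely to look more heavily spliced even if the mutation does nothing. A 19-mer tends to give nearly half spliced sequences overall, and a 34-mer about a fifth. Among products that preserve an end of the substrate, roughly one in two is assigned as spliced, while among the others it is roughly one in eight. Your two peptides will yield different mixtures of these kinds, and both totals will tend to exceed what intact p53 would give.

If you can afford it, buy the mutant with the same 34-residue boundaries. With either length, proceed in this order.

1. Run both undigested stocks and search them for incorrectly synthesized chains, paying most attention to deletions.
2. Eliminate products present in the mock digests, and also those whose junction occurs in an incorrect chain. The mock alone is insufficient, because an impurity may yield its spliced-looking fragment only after the proteasome cuts it. Your two stocks may contain different impurities, which could pass for an effect of the mutation.
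3. Require at least eight residues of every product, spliced or otherwise, and collapse repeated identifications into unique sequences.
4. Assign a sequence to the terminal class when any part of it, including either splice partner, contains the substrate's first or last residue. Assign the rest to the internal class.
5. For each substrate and replicate, divide the spliced count in each class by that class's total count. Report the counts too, as the 19-mer may give few internal products.
6. Digest an independently synthesized mutant batch to confirm any mutant-specific spliced peptide you intend to highlight. An artifact will be undetectable in material free of its parent impurity.

Finally, compare mutant and wild type within each class. If a difference persists there across replicates, follow it up with substrates of identical boundaries. If only the overall percentages differ, attribute that to the mix of classes and do not claim a mutation effect.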